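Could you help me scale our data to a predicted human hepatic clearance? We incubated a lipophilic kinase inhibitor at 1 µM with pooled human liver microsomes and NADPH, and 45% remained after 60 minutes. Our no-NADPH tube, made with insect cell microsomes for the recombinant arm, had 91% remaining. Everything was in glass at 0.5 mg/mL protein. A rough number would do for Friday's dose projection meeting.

These data cannot support even a rough clearance, because the liver microsomes have no control of their own. Non-metabolic loss of a hydrophobic drug can differ between preparations by tens of percentage points, even in glass at matched protein. That could be your entire 46-point gap. For Friday, report "45% of parent recovered; fraction metabolized undetermined."

Evidence for such differences is limited, so test your compound directly:

1. Run replicate liver incubations with and without NADPH, plus a microsome-free blank. Give the recombinant arm its own pair.
2. Sample at zero and several early times, extract identically, and compare recovery with the amount added.
3. Within each preparation, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. A difference within replicate scatter is unresolved.
4. If background loss or scatter rivals depletion, quantify metabolites against authentic standards while they rise linearly. This gives a lower bound on turnover.

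Scale parent depletion to clearance only once it clearly exceeds the loss in reproducible liver controls.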